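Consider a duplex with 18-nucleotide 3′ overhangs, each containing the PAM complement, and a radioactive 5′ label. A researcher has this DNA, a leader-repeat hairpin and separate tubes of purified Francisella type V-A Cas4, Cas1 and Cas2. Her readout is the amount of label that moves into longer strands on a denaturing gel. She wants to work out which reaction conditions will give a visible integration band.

Label reaches the product through two consecutive events. Cas4 shortens the overhangs, ideally to 4–6 nucleotides, and Cas1–Cas2 joins the shortened DNA to the hairpin. Therefore, product equals input multiplied by the fraction usefully trimmed and by the fraction of that DNA integrated.

Mixing everything assumes that trimming continues beside Cas1, as it does in some type I systems. With these separate proteins, Cas1 can stop Cas4 cutting. The first fraction approaches zero, so even an excellent integrase yields no visible band.

It follows that trimming must precede Cas1. Give 10 nM duplex about 5 µM Cas4 for 30 minutes at 18 °C, with magnesium and DTT. Then supply 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin for 30 minutes at 30 °C.

The first fraction also falls if Cas4 digests too far, since overhangs below 3 nucleotides prevent full-site integration. Dose and time must therefore be titrated for shortened DNA that persists.

The inhibition is known only qualitatively, so check that premise by measuring cleavage with and without Cas1. It need not hold for a co-expressed, co-purified complex, which can integrate untrimmed DNA.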